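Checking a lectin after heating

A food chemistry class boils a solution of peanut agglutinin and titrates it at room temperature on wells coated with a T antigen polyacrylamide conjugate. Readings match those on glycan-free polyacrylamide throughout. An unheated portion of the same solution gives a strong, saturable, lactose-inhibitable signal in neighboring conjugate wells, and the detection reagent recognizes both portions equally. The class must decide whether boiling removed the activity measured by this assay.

A hasty reading of blank wells can mistake an unsuitable conjugate for a protein's inability to bind. That danger arises when an untried protein and glycan are tested on just one carrier, whose spacer, loading or adsorption might prevent recognition. Such a negative needs testing on both polyacrylamide and albumin, at 4°C as well as the usual temperature, and on natural material.

Here, however, the unheated lectin binds the very same conjugate under identical conditions. This establishes what an antibody coating check cannot, namely that this particular protein can use the glycan as presented. The pair is validated, and one carrier is enough.

Proceed with the ordinary analysis. Subtract the glycan-free polyacrylamide reading at each concentration, check that replicates agree and plot both titrations. Use the lowest detectable concentration of unheated lectin, divided by the highest tested concentration of boiled lectin, as an approximate upper limit on the fraction of activity remaining. Report that boiling reduced binding to this conjugate below that limit.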